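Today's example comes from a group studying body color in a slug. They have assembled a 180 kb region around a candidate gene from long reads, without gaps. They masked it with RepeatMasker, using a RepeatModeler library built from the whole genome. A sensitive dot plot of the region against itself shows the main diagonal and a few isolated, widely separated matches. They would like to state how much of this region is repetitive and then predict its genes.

A hasty repeat percentage for a slug can come out far too low. That happens when the sequence holds long satellite arrays, because RepeatModeler looks for interspersed families and RepeatMasker's own tandem search favors short units. In such cases, you hardmask the interspersed repeats, run Tandem Repeats Finder, and add its hits to both the total and the mask.

Now think about that dot plot. In a tandem array, each unit matches its neighbors, so you see a block of closely spaced lines parallel to the diagonal. This region has no such blocks. Its isolated matches are what dispersed copies look like, and there are no long arrays for an extra search to recover.

So the group can use what they have. They merge the RepeatMasker intervals, divide the covered length by 180,000, and softmask those intervals with `bedtools maskfasta -soft`. Then they predict genes on the softmasked sequence. They should label the percentage as belonging to this region, because the rest of the genome may be quite different.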